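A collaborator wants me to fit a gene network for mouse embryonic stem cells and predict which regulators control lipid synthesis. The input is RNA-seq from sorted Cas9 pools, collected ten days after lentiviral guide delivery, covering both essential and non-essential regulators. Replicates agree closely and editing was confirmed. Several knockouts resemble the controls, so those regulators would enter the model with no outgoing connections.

Those empty connections would claim more than we know. Proliferating edited pools can respond strongly around days 3–5 and look normal a week after infection, however tidy the replicates. I will code these regulators' effects as missing. Before fitting, I will request fresh pools with matched controls, collected on day 2 for essential genes and day 4 for the rest. Evidence for this loss of signal is limited and inconsistent, so comparing the new profiles with day 10 will tell me whether it affects our stem cells.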